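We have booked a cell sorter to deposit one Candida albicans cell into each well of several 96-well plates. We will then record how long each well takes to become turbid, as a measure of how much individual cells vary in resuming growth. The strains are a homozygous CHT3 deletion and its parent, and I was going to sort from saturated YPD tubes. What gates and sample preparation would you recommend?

Preparation matters more than gating here. A sorter deposits particles, and in YPD broth, even at saturation, a mutant particle is often several connected cells. Those wells get a head start that you would mistake for faster recovery. A very tight gate would instead pick out free cells that may be atypical.

Sort from Winge plates, where the separation defect seems not to appear. The recipe is 2% agar, 0.3% yeast extract and 0.2% glucose, all w/v. Streak both strains 38 hours before harvest, restreak onto fresh plates at 24 hours, and collect 14 hours later, keeping them at 30°C throughout. Wash the cells and hold them in PBS, with no recovery period in broth.

Gate on area against width in forward scatter, then side scatter, and look for comparable singlet fractions. Separation on this agar is not well documented, so also sort some drops onto a slide and inspect them. Your timings will describe cells leaving a nutrient-poor plate, and the mutant will cluster again if the wells contain YPD.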